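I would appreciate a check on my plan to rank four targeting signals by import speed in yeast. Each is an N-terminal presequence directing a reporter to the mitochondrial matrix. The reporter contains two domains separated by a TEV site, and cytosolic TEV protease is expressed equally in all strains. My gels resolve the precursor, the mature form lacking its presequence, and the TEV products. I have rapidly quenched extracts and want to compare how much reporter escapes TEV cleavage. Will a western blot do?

Yes, use the blot. Such assays mislead when cleavage continues after import, as can happen in peroxisomes, which admit folded cargo and probably bound protease with it. Your reporter enters the mitochondrial matrix by threading through unfolded, which leaves bound protease behind.

Using an antibody to one domain and exposures within the linear range, divide the mature, TEV-uncut band by the total reporter signal in each lane. Include a control without protease to confirm that every presequence supports import. Across replicate cultures, a larger protected fraction indicates faster import.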